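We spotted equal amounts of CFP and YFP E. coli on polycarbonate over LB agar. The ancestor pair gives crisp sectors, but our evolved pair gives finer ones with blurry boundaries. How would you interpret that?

The evolved cells are probably mixing more at the growing front, so lineages drift apart more slowly. Finer sectors suggest more lineages survive, while blurring suggests they intermingle or overlap vertically. I'd consider these causes, in order:

1. Cell shape may have changed, as it often does during evolution, altering how cells align and slide over each other. Compare lengths and widths of cells from the edge by phase contrast.
2. The cells may be more motile. E. coli can swim on a filter even over hard agar, which could blur boundaries, though I'm unsure how much on polycarbonate. Compare swimming in 0.3% agar, and if the evolved pair swims, see whether deleting fliC (flagellin) in both pairs removes the difference.
3. The cells may be less adhesive or more mucoid, letting neighbors slip past each other. Look for glossy colonies and compare settling in standing cultures.
4. The growing layer may be wider or thicker, which weakens drift and stacks the colors. Compare expansion rates and edge profiles.
5. You may have spotted more founders, which gives finer sectors. Equal OD doesn't mean equal numbers if cell size has evolved, so match by CFU.

The quickest check is a confocal stack across a few boundaries, which separates true mixing from overlapping layers or strands too fine for your current optics.

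Then repeat with both pairs on the same plate, to control for moisture, at three tenfold inoculum dilutions. Count sectors at equal distances beyond the original spot edge. If the difference persists, it's a heritable change in how the colony expands, though you'd need an evolved versus ancestor competition, with colors swapped, to call it an advantage.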